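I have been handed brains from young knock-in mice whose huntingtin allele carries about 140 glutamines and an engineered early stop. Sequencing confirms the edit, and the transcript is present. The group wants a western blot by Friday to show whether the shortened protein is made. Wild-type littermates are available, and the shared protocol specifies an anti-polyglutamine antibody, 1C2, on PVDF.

A rushed blot could wrongly report that no protein is made. Even with this many glutamines, 1C2 can overlook endogenous exon 1-sized huntingtin, and PVDF may not retain it. I will use nitrocellulose and mEM48, starting at 1:50, to see soluble and aggregated forms. On a Tris-glycine gradient I should look around 50 kDa, even if the allele encodes something considerably longer. Tris-acetate can move that to roughly 100 kDa, so I need a repeat-matched exon 1 lane. Since results elsewhere are mixed, I will first test detection on mutant and wild-type lysates.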